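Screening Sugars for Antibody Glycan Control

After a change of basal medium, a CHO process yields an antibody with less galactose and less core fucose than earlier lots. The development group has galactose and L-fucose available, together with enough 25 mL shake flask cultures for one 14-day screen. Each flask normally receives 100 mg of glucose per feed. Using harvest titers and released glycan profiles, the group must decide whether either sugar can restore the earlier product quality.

Most people would first add a few millimolar of each sugar and leave the feed alone. This can understate the response so badly that a useful additive is discarded, possibly because it remains scarce beside glucose. Close replicates offer no protection, since all share the same regimen. Precursors should therefore be dosed as a share of total fed sugar.

1. Call the normal glucose amount S and the fraction replaced f. Supply f × S of precursor and (1 − f) × S of glucose, stating whether the basis is mass or moles. Here, 33% by mass means 33 mg fucose and 67 mg glucose. Dividing each by its stock concentration gives the volume.
2. Cover 10, 21, 42 and 83% for galactose and 8, 17, 33 and 67% for fucose, alongside glucose-only controls. Initially, keep blends below about 85% total replacement.
3. Begin on day 4 or day 7, and use the mixture at every subsequent sugar feed.
4. Measure residual glucose, viability and osmolality, especially with fucose, which is a poor fuel. If glucose is depleted, decrease f. Routine top-ups would change the ratio under test.
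5. Obtain complex afucosylation by subtracting high-mannose from total afucosylated glycans before normalizing, because fucose may reduce both.
6. Select the lowest fraction giving a useful shift at tolerable titer. For fucose this tends to be mid-range, as high fractions can cost about 20% of titer.
7. Verify hits with the production line in pH-controlled bioreactors, where effects may be considerably larger.

A sugar that has failed only as a bolus deserves this retest before rejection, although not every sugar benefits. Reports from different laboratories conflict, and the evidence does not distinguish sugar ratio from dose and timing. To check locally, include flasks receiving the same precursor dose and schedule on top of full glucose.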